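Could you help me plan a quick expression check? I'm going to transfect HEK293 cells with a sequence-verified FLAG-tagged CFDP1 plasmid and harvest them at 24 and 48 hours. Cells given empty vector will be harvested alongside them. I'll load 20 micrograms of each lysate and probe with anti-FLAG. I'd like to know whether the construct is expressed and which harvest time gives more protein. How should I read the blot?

A hasty reading might reject a good construct because its band runs higher than the calculated mass. An acidic FLAG tag slows this protein more than the tag's added mass predicts, so a high position alone is no reason to worry.

Band identity becomes a real difficulty when you look for endogenous CFDP1 with antibodies against the protein itself. Two of those can agree on a signal around 50 kDa that is probably something else, and choosing a band then calls for a verified knockdown. You are detecting the tag on a protein you introduce, and your empty-vector lanes will show whatever else anti-FLAG binds in these cells. A band confined to the transfected lanes can be assigned to your construct in the usual way.

Run all the samples on one gel, stain the membrane for total protein, and take an exposure that isn't saturated. Find the main band that is absent with empty vector and divide its intensity by the total protein signal in its lane. Go ahead as planned, and harvest at whichever time gives the higher value.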